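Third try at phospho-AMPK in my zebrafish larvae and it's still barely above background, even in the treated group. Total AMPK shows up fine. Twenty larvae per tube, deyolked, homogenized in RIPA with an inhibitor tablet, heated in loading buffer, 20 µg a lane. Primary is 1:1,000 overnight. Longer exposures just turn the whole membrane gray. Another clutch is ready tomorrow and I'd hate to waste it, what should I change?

My best bet is that you're losing the phosphate during preparation, especially if that tablet only inhibits proteases. Check its label today, then make these changes:

1. Add phosphatase inhibitors, either PhosSTOP or 50 mM sodium fluoride, 10 mM beta-glycerophosphate and 5 mM pyrophosphate. Orthovanadate alone won't protect Thr172.

2. Skip deyolking, since AMPK phosphorylation changes quickly during handling and drug washout. Drain and snap-freeze each tube with identical timing, then homogenize in about 60 µL of cold lysis buffer. If young larvae carry too much yolk, deyolk quickly on ice with inhibitors present.

3. Use 5% BSA in TBST for the primary, avoiding milk and PBS. The gray membrane means background is limiting you, so try secondary at 1:10,000 with four ten-minute washes. Load 40 µg if you can.

Run a positive control alongside, such as mammalian cells given 1 µM oligomycin for 30 minutes. If that's blank, replace the antibody or detection reagents. If it works but the fish stay blank, check the antibody's zebrafish reactivity and blot for phospho-ACC to see whether your treatment activates the pathway.

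As insurance, homogenize one tube per group straight into hot 2% SDS buffer and heat at 95°C for five minutes, which stops phosphatases fastest. Freeze any spare treated larvae at −80°C so another attempt won't need another clutch.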